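Biological material can keep changing while it waits. On a nasal swab, enzymes may destroy viral RNA during transport, leaving less for the test to find. RNA collected straight into a protease lasts for days, probably because those enzymes are digested.

Similarly, a shortened protein can vanish from a chilled cell extract during a binding assay, possibly destroyed by the proteasome, the cell's disposal machinery. It then seems unable to bind its partner. Either loss can pass for a true negative.

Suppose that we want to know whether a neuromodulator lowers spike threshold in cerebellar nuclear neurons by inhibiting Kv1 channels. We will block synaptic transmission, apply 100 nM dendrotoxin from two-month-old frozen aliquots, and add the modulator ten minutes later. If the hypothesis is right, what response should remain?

The prediction relies on a stored ingredient, which may have dwindled like the RNA or the shortened protein. Effective block should remove whatever response depends on toxin-sensitive channels. Weakened toxin would let it persist, falsely suggesting another pathway.

Dendrotoxin may lose potency within weeks despite correct freezing. The evidence is sparse and the mechanism unknown, so we rely on testing instead of a protective additive.

1. Use stock dissolved within about four weeks.
2. Confirm that toxin alone, through the same tubing, lowers threshold in large nuclear neurons. Expect only 1.5 to 4 mV.
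3. Make every comparison at matched interspike voltage, averaging at least 50 spikes.
4. If older, unverified stock leaves the modulator's response unchanged, repeat with fresh toxin.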